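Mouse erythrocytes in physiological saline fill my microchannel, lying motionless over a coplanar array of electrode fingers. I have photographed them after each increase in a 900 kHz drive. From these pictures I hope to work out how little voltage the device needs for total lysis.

Lysis requires a strong local field, found at finger edges. Negative dielectrophoresis moves motionless cells to the finger centres, so your photographs can overstate the voltage needed. Flow restores edge crossings, while greater speed shortens exposure. It follows that you should measure a threshold for each speed while pumping.

Begin at 1–2 mm/s and maximum voltage. Wait several transit times, then check that cells enter without exiting or accumulating. Step down by 1 V until survivors emerge, and record the last clearing voltage. Repeat at other speeds, keeping the outlet well below 50 °C.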